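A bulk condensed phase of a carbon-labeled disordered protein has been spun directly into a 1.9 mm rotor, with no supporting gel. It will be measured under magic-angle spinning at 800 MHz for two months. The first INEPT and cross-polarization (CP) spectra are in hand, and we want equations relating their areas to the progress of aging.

Give each signal its own curve, and let INEPT rise even as solid accumulates. This follows from how the signals form.

CP detects rigid segments, which can appear within hours. INEPT starts with N mobile segments. A fraction exp(−tH/T2H) of their magnetization survives the total proton transfer delay tH, and exp(−tC/T2C) survives the carbon delay tC, where each T2 is a transverse relaxation time. Approximately, then:

Area ∝ N × exp(−tH/T2H − tC/T2C).

A simple decay model treats the exponential as constant. Over weeks, however, the remaining liquid protein probably tumbles faster. Longer T2 values sharpen lines and can outweigh a falling N, even lifting INEPT after CP plateaus.

Measure both T2 values each session and rearrange:

N ∝ Area × exp(tH/T2H + tC/T2C).

Sample repeatedly for two days, fit the early slopes separately, and continue beyond the CP plateau. In bulk, expect little early dip and a modest late rise. Evidence is limited and laboratories disagree, so check that your rise exceeds the roughly 10% uncertainty between sessions.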